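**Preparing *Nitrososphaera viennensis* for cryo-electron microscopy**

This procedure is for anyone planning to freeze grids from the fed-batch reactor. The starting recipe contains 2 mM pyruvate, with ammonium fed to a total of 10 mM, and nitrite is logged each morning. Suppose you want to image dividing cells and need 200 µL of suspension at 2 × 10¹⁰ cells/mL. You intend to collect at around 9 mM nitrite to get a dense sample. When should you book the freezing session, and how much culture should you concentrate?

1. **Choose the collection time from cell numbers.** On this recipe, cells plateau near 2 × 10⁸ per mL from about 6 mM nitrite, although ammonia oxidation carries on. At 9 mM, nitrite would suggest a growing culture of about 3 × 10⁸ cells/mL. You would actually collect about a third fewer cells, from a population that had stopped increasing.

2. **Measure cells whenever you measure nitrite.** Extract DNA from a known volume, calibrate against 16S qPCR, and allow about 3.4 fg per cell. Successive values tell you both the density and whether it is still rising.

3. **Collect at about 4 to 5 mM nitrite if you can.** The cells are still multiplying then, and nitrite is a good guide at about 3.4 × 10⁷ cells/mL per mM. A larger volume easily makes up for the lower density.

4. **For a denser culture, raise pyruvate along with ammonium.** Use 1 mol per 2 mol, counting every feed, which makes 5 mM for this run. The ratio serves in routine batch and continuous culture, but whether it prevents the fed-batch plateau is unknown, so continue with step 2.

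5. **If cells level off, test additions before freezing.** Prepare replicate tubes containing ammonium, and leave them untreated, restore pyruvate to 1:2, or add trace elements plus iron. Follow cells and nitrite for several days and scale up what restores growth. Growth in untreated tubes points to reactor conditions. If nothing grows, combine the additions, then try fresh medium.

6. **If you cannot run the tubes, start a slow feed.** Bring total added pyruvate to 5 mM and feed fresh medium containing 10 mM ammonium and 5 mM pyruvate at about 0.005 per hour. Cell numbers rise again under this combined treatment.

7. **Calculate the volume from the density at collection.** You need 4 × 10⁹ cells. At 1.5 × 10⁸ cells/mL, take 27 mL plus an allowance for losses, concentrate it to 200 µL and freeze the grids that day.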